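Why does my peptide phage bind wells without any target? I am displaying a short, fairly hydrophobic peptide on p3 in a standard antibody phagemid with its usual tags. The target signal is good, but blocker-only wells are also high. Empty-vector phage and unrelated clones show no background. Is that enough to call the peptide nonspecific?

Most people would try more blocker first, but that tests the same fusion again. Your peptide may stick only in combination with the vector's long tagged linker, which clean controls cannot rule out. Replace that linker, amber codon included, with three alanines. Compare serial dilutions of both constructs, matched for virions, on target and blocker alone, with peptide-free controls for each. If background drops and target binding survives, carry on with the short construct. If background stays, check binding to plastic or blocker. The evidence is limited, so confirm the benefit before switching vectors.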